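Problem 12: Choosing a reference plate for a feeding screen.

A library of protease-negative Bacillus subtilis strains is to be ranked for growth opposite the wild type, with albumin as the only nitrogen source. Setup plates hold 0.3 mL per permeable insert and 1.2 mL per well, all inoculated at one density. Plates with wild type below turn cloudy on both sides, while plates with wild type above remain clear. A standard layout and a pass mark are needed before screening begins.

Put the wild type in the larger compartment, and give every candidate the same starting share of cells. Calculate that share as f = DnVn / (DnVn + DpVp), using the densities (D) and volumes (V) of non-producers (n) and producers (p).

Your layouts give 0.2 and 0.8. At the higher value, non-producers probably take so much released nitrogen that the wild type cannot multiply either. Averaging the layouts would give a meaningless pass mark, and screening in the clear one could fail healthy candidates.

Before fixing the mark, hold the layout constant and vary both inoculum ratio and albumin concentration. This separates ratio from position. Read each pairing until it plateaus, allowing nine days initially for static plates at 30°C. Do this even if the swap works, because collapse is not a consistent finding across labs, and mixtures of other organisms can equal or surpass pure producers.

For any clear plate, run wild type opposite uninoculated medium. Growth there points to suppression by the partner. Also repeat the pairing on glutamate, which should support both strains.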